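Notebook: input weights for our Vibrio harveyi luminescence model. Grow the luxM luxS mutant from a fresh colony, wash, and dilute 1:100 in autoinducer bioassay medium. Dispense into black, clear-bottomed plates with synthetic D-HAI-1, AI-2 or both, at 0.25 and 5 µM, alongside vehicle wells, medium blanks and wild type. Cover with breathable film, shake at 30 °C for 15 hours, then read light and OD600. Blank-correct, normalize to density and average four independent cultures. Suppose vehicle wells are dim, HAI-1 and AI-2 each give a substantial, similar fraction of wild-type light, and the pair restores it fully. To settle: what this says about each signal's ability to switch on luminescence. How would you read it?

We need to picture what the cells are sensing when the plate is read. A 1:100 dilution takes only about seven doublings to regain its starting density. At roughly an hour per doubling, the cultures could be dense for several hours before the 15-hour reading. Washing and dim vehicle wells argue against important carryover. Full restoration by the pair also makes severe signal decay, boron shortage or oxygen starvation unlikely explanations for the pattern.

However, deleting luxM and luxS removes only two of the three autoinducer synthases. CqsS still receives CAI-1 made by CqsA, and that signal has had time to accumulate. All three receptors feed the same LuxU and LuxO relay, acting as kinases when empty and favouring dephosphorylation when occupied. A well given one synthetic signal may therefore have two of its three kinases turned down. Dim vehicle wells do not exclude this, because two active kinases could keep light low despite CAI-1, while CAI-1 still helps either added signal cross the threshold. Labs have reported mixed results on whether a single signal needs such help.

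The doses matter too. Responses to these signals generally begin in the nanomolar range, with midpoints of very roughly 10 to 100 nM, so both doses may be near saturation. Similar brightness would then reflect similar plateau outputs and tell us little about relative sensitivity. Dividing by OD corrects for cell number but cannot remove a signalling input that rises with density.

I would read this as showing that either signal raises luminescence in dense cells that can still make CAI-1. Treating each as sufficient alone, or assigning equal independent weights, risks building that third input into the model. Before fitting, we should repeat the comparison in a luxM luxS cqsA mutant that retains CqsS, with and without added CAI-1. I am confident the present design cannot separate these contributions, though unsure how much the responses to single signals will fall.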